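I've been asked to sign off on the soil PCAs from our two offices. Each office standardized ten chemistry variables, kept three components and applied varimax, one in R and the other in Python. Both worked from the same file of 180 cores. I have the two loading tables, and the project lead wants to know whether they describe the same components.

Do I need more than a congruence check? I would if these were different sets of cores. Each PCA would then absorb different noise, and rotation could mix shared components with group-specific ones. Exactly shared patterns might well score below .95, and I would fit the groups jointly to see how little fit identical loadings cost.

But both offices read one file. The noise is identical, and there are no group-specific components. Direct comparison answers the question.

I'll calculate Tucker's coefficient, Σxy / √(Σx²·Σy²), between every column of one table and every column of the other. Then I'll pair the columns, allowing for arbitrary order and sign. The customary .95 is fine, though I expect values very close to 1.

If a pair comes out at .89, I'll take it seriously, because sampling cannot explain it. I'd look at missing-value handling, whether eigenvectors were scaled before rotation, and whether both varimax routines used Kaiser normalization. If all three pairs agree, I'll record the coefficients and sign off.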